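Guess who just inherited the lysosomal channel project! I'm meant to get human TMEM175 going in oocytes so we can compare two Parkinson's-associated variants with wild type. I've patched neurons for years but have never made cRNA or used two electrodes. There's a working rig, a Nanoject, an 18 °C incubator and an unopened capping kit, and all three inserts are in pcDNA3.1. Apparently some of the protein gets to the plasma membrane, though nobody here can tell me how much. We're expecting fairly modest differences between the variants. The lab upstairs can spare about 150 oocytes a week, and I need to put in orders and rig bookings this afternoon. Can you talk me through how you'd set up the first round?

Start with wild type alone, to establish whether the signal can resolve modest differences.

1. Order a downstream single-cutter, RNA cleanup and poly(A) tailing kits, capillaries, ND96, gentamicin, CsCl, NMDG and 4-AP. Check that your kit uses T7 and the oocytes come defolliculated.
2. Linearise, transcribe, tail and gel-check the RNA.
3. Inject 25 oocytes each with water or 5, 15 or 45 ng in 50 nl.
4. Book a practice session, plus days two to four after injection.
5. Using 0.5 to 2 MΩ electrodes containing 3 M KCl, ramp from -100 to +60 mV in NMDG, caesium, then caesium with 1 mM 4-AP.

If currents barely exceed controls, subclone into pGEMHE. Otherwise, compare variants blind at a nonsaturating dose across at least three frogs, normalising to same-day wild type and checking surface expression.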